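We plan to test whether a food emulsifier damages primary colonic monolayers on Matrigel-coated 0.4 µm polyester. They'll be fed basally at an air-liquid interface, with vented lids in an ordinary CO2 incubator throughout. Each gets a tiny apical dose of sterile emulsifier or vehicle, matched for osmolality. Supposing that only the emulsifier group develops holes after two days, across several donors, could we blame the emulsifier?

**Best answer:** Many would suspect osmotic injury, but your matched vehicle covers that.

The other question is whether a support chosen for routine growth will face something harsher during the experiment, because weaknesses often emerge only under strain. Yeast storing fat solely as steryl esters barely miss the droplet assembly protein seipin until warming makes them produce more droplets. Likewise, colonic sheets on your membrane can look fine in air, then break down once their upper surface is anaerobic and bacteria arrive.

That failure requires the harsher environment, though. Your lids are vented and your doses sterile, so the cultures stay at an aerobic interface, where this membrane works well. Keep your usual inserts and compare coverage with vehicle controls within each donor. Holes confined to the treated group would support damage by the emulsifier at that dose.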